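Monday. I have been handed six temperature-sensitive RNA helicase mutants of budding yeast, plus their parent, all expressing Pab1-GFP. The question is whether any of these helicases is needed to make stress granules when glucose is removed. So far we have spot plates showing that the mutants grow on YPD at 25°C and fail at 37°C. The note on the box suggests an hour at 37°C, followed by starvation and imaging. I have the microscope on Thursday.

I need the helicases off in cells that can still make granules, and that hour threatens the second requirement. So much time at 37°C can itself inhibit assembly. Against unheated cells, all six might look defective. Against an equally suppressed parent, I could miss a real defect. Seeing no foci after heat alone would warn me of neither.

I will aim for 10 minutes instead. The evidence for that timing is thin, so first I will take the parent through the entire procedure with holds of 0, 10, 20, 30 and 60 minutes in our YPD. My measure is induction, the percentage of starved cells with foci minus the percentage of fed cells with foci. A hold passes only if induction stays close to the unshifted value.

Assuming 10 minutes passes, this is Thursday's plan:

1. I grow all seven strains to mid-log at 25°C and split them.
2. One half stays at 25°C. I resuspend the other in YPD already at 37°C and hold it for 10 minutes.
3. I wash portions of each half into medium with or without glucose, prewarmed to that half's temperature, and wait 10 minutes. Staying warm should limit helicase recovery.
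4. I image immediately and score coded files, counting at least 100 cells per condition in each of three biological replicates.
5. I test for a genotype-by-temperature interaction. A hit must lose substantially more induction on shifting than the parent does.

If the parent looks weak, I will shorten or cool the hold. Starving longer is tempting, but granules can begin resolving by 30 minutes, and slow mutants would have time to catch up.

Some alleles may survive so brief a shift. I will retest negatives after an hour at 33°C, or use a repressible promoter with about 2.5 hours of doxycycline. Until I confirm loss of protein or activity, they go down as inconclusive.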